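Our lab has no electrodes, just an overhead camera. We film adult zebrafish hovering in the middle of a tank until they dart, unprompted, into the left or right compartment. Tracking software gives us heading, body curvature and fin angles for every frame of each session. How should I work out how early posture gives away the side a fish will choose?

Start from the whole video. Clips ending in darts exclude every lean that came to nothing, and because posture changes gradually, they can show a lengthy climb in accuracy that merely tracks its relaxation time.

At evenly spaced frames throughout hovering, summarize the preceding posture. Record the next side chosen, and whether a left dart, right dart or neither follows within several horizons. Without rebalancing or regrouping by time to dart, measure how much posture lowers log loss on reserved blocks, separately for side and timing. Quote only horizons where it helps.

A dart-aligned figure needs a simulated comparison, because scrambling labels cannot reveal this effect. Cluster postures and fit transitions at step Δt, choosing history by held-out likelihood. Compute τ = −Δt/ln|λ|, using the eigenvalue second largest in magnitude, and check it across cluster counts. Simulate, gate darts randomly from side-associated postures at your observed rate, and decode identically. A similar climb leaves early choice unproven.

This approach is untested on real recordings, so try it on your simulated fish too. With hovers lasting around τ, posture may be truly predictive.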